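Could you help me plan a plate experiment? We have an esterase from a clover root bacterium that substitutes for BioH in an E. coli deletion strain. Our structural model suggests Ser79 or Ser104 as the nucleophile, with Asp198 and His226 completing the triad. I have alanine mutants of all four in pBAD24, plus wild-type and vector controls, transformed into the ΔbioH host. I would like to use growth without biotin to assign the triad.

Base your assignment on growth without arabinose. The biotin requirement is so small that inducing a nearly dead esterase can satisfy it, which could make both serines look dispensable.

1. Prepare M9 agar containing ampicillin, 0.2% glycerol, and 0.05% vitamin-free Casamino acids. Glycerol allows basal expression.
2. Pour uninduced and 0.02% arabinose sets, both with 0.1 U/mL avidin. Pour a viability set with biotin and no avidin. Streak every strain on each.
3. Score the uninduced set if the wild type grows well and the vector does not. Add inducer only if the wild type requires it, and then as little as possible. If no mutant fails uninduced, reduce expression with glucose and confirm that the wild type still complements.
4. Treat the serine mutant that fails uninduced as your likely nucleophile mutant, even if arabinose restores its growth. It may instead fail on both sets, as may the aspartate and histidine mutants. Either pattern makes a candidate.
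5. Compare purified candidates with the wild type at 3, 10, 30, and 100 nM, since plates cannot distinguish instability from lost catalysis.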